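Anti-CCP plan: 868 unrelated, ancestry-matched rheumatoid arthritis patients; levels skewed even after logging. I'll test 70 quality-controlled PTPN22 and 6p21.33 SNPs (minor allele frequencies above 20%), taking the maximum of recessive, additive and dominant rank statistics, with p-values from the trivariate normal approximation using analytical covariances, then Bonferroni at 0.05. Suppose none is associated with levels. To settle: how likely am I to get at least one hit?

The Bonferroni threshold is 0.05/70, or about 0.0007, so the normal approximation has to hold well into the tail, at around 3.6 standard deviations for the maximum statistic. The weakest point would be the recessive test, which depends on the smallest genotype group.

With allele frequencies above 20% and Hardy–Weinberg proportions, that group should contain roughly 35 people or more (868 × 0.04). The skew in anti-CCP levels is irrelevant because the tests use ranks, and a rank sum over 35 people is already close to normal. Its tails are slightly lighter than normal, so the remaining error is modest and conservative. The analytical covariances account for taking the best of three correlated models. The approximation is adequate here.

Each null SNP therefore has about a 0.0007 chance of passing. If all 70 were independent, the chance of at least one hit would be 1 − (1 − 0.05/70)^70, or about 4.9%. Linkage disequilibrium within the two regions will lower this. As a rough illustration, if the panel behaves like 20–40 independent tests, the chance is about 1.5–3%.

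**The chance of at least one false hit is at most about 5%, and probably somewhat lower.** The expected number of false hits is about 0.05, and at least about 19 times in 20 the analysis will find nothing. Proceed as planned.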